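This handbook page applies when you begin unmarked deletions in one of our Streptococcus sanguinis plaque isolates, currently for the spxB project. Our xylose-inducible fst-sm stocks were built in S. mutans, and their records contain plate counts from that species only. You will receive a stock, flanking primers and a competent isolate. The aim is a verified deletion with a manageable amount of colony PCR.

1. Sequence the repressor, promoter, ribosome binding site and fst-sm, because stocks can acquire mutations during construction. Check the isolate for a matching antitoxin, which could block selection.
2. Choose XylR(A7T) first and run other variants beside it. Although A7S matches it in S. mutans, expect A7S to select only tens of fold in S. sanguinis and essentially not at all in S. gordonii. A7T gives about a thousandfold in both. These estimates rest on one strain per species.
3. Insert each variant at spxB, since performance can depend on the site.
4. Plate several clones with and without 1% xylose, and calculate R as uninduced divided by induced CFU/mL. Require at least 1,000 and normal uninduced growth, because leakiness favors suppressors.
5. Treat R near one as failure. Change variants, and use a second locus to separate host effects from site effects.
6. Estimate the correct fraction as p = f/(f + 1/R), where f is replacement frequency. Screen ln(0.05)/ln(1 − p) colonies for a 95% chance of success.
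7. Run a no-DNA control, confirm marker loss and sequence the edit. Complement phenotypes to exclude secondary mutations.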